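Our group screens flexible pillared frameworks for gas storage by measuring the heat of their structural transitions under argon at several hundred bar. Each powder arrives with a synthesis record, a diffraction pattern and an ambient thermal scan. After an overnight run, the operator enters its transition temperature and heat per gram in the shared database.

1. Remeasure recovered powder as a new sample, scanning widely at ambient pressure. Penetrating gas can lastingly move transitions by tens of kelvin, well below published damage limits.
2. Quantify phases by diffraction across the transition, because much of the mass may have densified or stopped switching.
3. Enter heat per total gram and that value divided by f = 1 − w(dense) − w(untransformed), using mass fractions. Keep arrival data separate, since they describe unexposed material.
4. Check each framework with progressively longer exposures, because the evidence covers only ZIF-4 in nitrogen.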